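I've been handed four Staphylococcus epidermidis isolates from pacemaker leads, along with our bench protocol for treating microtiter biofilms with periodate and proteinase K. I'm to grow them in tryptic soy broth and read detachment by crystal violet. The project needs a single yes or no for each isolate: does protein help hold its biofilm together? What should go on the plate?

Trouble comes when survival in periodate is taken to exclude PNAG. Some PNAG-dependent biofilms withstand it, though labs' findings vary, so that claim would need checking with dispersin B. But I'm only asked whether protein contributes, and periodate plays no part in that answer. A mixed matrix would still be a yes.

I'll give washed wells 100 µg/ml proteinase K or its buffer for two hours at 37°C, then rinse and stain. If the buffer wells stain strongly and the loss exceeds replicate scatter, I'll write "protein contributes".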